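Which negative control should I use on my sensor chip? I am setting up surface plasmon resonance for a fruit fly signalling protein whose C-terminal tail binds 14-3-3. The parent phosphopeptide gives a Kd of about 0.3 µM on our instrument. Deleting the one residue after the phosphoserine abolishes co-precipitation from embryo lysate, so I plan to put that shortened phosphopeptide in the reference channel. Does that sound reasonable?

Use the unphosphorylated parent as your reference. The shortened phosphopeptide will probably bind, so you would subtract real signal.

Co-precipitation depends on how much tail is phosphorylated as well as on its affinity. The deleted residue can matter to the kinase too, and moderate losses in both can erase a band. Chemical synthesis supplies the phosphate regardless.

Start by assuming 3 to 25 times the parent's Kd, or roughly 1 to 8 µM. That is tighter than some functional native tails. The range comes from very few motifs, so test your deletion as a sample. Run 14-3-3 from 1 nM towards 100 µM and fit the equilibrium response to baseline + amplitude × P/(Kd + P), where P is protein concentration.

Include a weak but functional related tail on the same instrument, since surface and solution values can differ fivefold. If your mutant binds at least as tightly, affinity alone does not explain its failure. Measure its phosphorylation in embryos on a phosphate-affinity gel, with phosphatase-treated and serine-to-alanine controls.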